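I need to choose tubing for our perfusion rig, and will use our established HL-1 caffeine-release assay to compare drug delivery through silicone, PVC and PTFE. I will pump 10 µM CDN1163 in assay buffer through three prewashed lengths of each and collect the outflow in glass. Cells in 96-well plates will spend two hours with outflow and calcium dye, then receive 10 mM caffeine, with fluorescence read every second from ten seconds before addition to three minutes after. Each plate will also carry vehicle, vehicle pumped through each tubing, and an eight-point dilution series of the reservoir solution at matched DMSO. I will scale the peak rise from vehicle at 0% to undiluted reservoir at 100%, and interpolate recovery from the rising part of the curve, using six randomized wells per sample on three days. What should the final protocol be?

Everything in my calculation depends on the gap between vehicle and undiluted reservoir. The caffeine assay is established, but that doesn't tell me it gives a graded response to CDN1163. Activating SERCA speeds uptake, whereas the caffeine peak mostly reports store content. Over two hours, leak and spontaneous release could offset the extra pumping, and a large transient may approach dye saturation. Would any of that affect an outflow sample differently from a standard at the same concentration? Both contain the same drug, at matched DMSO, on the same plate for the same two hours. Whatever CDN1163 does to uptake, leak or calcium clearance, equal concentrations should give equal peaks, so those effects are built into the calibration. A weak or saturating response would cost precision, but the eight-point curve will show that directly. The remaining difference is anything that leaches from the tubing, which the pumped vehicles test.

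I'll therefore run the protocol as written, collecting at the rig's working flow and temperature, with six randomized wells per sample on three days. I'll scale peaks from vehicle to undiluted reservoir and interpolate recovery from the rising part. As one precaution, I'll inspect the first day's unscaled curve to confirm that it rises clearly above the scatter, and report any sample on a plateau as a lower bound. The tubing with the highest consistent recovery and an unchanged vehicle response goes on the rig.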